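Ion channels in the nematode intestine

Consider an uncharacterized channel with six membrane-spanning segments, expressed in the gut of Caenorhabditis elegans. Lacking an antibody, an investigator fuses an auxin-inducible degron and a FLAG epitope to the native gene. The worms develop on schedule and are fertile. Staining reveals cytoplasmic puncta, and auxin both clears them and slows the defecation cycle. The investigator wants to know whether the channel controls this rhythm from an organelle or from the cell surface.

Answering this takes a second strain, with FLAG alone inserted at the same site, in the same background, with matching linker and untranslated region. A degron can strand most of a multipass protein early in the secretory pathway while a barely visible remainder keeps the animal healthy. The puncta could therefore be Golgi stacks holding a surface channel.

Stain both strains, without auxin, for surface, Golgi and endoplasmic reticulum markers. Calculate each compartment's share of the background-subtracted FLAG signal per cell, and ask whether the strains differ more than independent isolates do. Compare their processing on one blot.

Take the location from the FLAG-only animals. If the strains conflict, treat that assignment as provisional until a different tag position supports it. Whether such misrouting is common in worms is unknown, so the comparison is your evidence.

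The degron strain remains useful for studying the rhythm if untreated animals behave normally, depletion is efficient and a degron-free copy rescues. Confirm with RNA interference, and include auxin-treated parental worms.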